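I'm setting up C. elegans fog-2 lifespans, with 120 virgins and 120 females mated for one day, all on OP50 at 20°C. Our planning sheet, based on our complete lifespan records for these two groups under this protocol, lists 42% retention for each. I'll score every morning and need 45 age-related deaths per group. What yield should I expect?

Any forecast from a stored rate invites the question of where the rate came from. If its source differs from the present subjects, the forecast leans toward the source. That is probably why replication speeds from other bacteria understate how many partly copied chromosomes a slow grower carries.

A sheet based on hermaphrodites would promise you over 110 deaths per group. It would miss the vulval rupture that can claim over half of virgin females, and the internal hatching that can claim half of mated ones. Those losses vary from lab to lab, and need checking locally.

Your records already are that check. They cover the same strain, treatments and handling through to death, so nothing is being transferred between classes. Expect about 50 deaths per group, give or take ordinary sampling scatter, and proceed with 120.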